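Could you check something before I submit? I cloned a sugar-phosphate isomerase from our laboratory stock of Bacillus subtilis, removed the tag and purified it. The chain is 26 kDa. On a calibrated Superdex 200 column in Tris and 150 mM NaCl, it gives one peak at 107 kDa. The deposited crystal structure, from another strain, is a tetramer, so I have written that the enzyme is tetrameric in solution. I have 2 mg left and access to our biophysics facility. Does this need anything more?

A hasty "tetramer" could mislabel a 156 kDa hexamer. Elution follows hydrodynamic size, and a compact assembly that partly dissociates on the column can run light enough to match both an integer and the crystal. I would proceed as follows.

1. Sequence your clone and align it with the crystallised protein, looking especially for cysteines. One difference between strains can change the assembly.
2. Run SDS-PAGE with and without reductant. A 52 kDa band that disappears on reduction suggests disulfide-linked dimers, which may build something larger.
3. Measure native masses by mass photometry near 100 nM and by native mass spectrometry in ammonium acetate from about 0.2 to 20 µM. Photometry will miss your monomer, and spectral abundances are only relative. Compare the methods at similar concentrations.
4. Repeat after waiting, and with DTT if you saw linked dimers. Proportions that shift on dilution indicate equilibrium, while fixed mixtures suggest trapping.

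Report each species with its concentration, buffer, redox state and sequence variant. Until then, write "apparent mass 107 kDa, stoichiometry provisional".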